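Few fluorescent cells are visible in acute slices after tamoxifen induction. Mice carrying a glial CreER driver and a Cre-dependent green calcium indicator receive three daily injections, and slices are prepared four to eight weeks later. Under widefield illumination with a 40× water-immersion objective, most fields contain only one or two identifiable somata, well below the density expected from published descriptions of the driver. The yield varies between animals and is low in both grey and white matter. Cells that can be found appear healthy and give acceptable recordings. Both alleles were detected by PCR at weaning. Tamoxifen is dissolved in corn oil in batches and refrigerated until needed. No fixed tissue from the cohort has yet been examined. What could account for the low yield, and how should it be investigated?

My best bet is that more cells are labelled than you can see, since green calcium indicators are dim at rest, especially in healthy cells under widefield illumination. Incomplete recombination comes next, and would explain the variation between animals.

First, stain fixed sections from three or four mice with anti-GFP and a marker for the target cells. Spare acute slices fixed in 4% paraformaldehyde will do.

- If stained cells are plentiful, detection is the problem. Check the lamp and filters, try camera binning or two-photon imaging, or add a tdTomato reporter. As a quick live test, 100 µM ATP often reveals hidden glia.
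- If stained cells are sparse, suspect tamoxifen delivery, because it can precipitate in the fridge or leak after injection. Prepare it fresh at 20 mg/ml, dissolve it fully at 37°C protected from light, and give 75 to 100 mg/kg daily for five days, as your animal protocol allows.
- If labelling stays sparse with fresh drug, suspect a weak driver or a reporter that recombines poorly. Regenotype, confirm the exact lines and test the driver against Ai14, since published densities often come from such easily recombined reporters.

Meanwhile, your recordings are usable, but may overrepresent bright cells with higher resting calcium, so confirm their identity with a dye fill. If your mice are NG2-CreER;GCaMP3, cells may also fade as they mature into myelinating oligodendrocytes, so add CC1 and MBP to the anti-GFP staining to see whether you are missing those.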